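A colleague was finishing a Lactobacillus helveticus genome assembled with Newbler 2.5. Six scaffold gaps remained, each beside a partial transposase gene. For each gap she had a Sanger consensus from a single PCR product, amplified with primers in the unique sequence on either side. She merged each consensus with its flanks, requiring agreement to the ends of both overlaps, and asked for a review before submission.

The usual approach is to require end-to-end overlaps, and its flaw appears when the bridge is a collapsed repeat contig. Such a contig pools reads from several loci and may end in the flank of just one. At the other loci its tip disagrees, so a strict rule rejects true joins. One then accepts the local overlap and trims the tip in favour of the unique flank.

Here, however, each bridge came from its own PCR product, primed in unique sequence. Nothing was pooled across loci, so its ends belong to the gap being closed, even if its middle encodes a transposase. Her strict rule is right, and the work should go ahead in the ordinary way.

1. Remove primer sequence and poor base calls from the Sanger reads, and build each product's consensus separately.
2. Align each consensus to its two flanking contigs, checking that order and orientation agree with the scaffold.
3. Require agreement through to the ends of both overlaps. If a good-quality end disagrees, examine the traces, the primer specificity and the flanking contig before joining anything.
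4. Merge the sequences, counting each overlap once. Pasting them end to end would duplicate the shared bases.
5. Compare the distance between the primer sites in the merged sequence with the product's size on the gel, and compare the added length with the scaffold's gap estimate.
6. Remap the original read pairs and look for continuous coverage and normal spacing across both junctions.

Joins that pass these checks can be submitted as she made them. There is no reason to loosen the overlap rule or to cut away well-supported sequence from these bridges.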